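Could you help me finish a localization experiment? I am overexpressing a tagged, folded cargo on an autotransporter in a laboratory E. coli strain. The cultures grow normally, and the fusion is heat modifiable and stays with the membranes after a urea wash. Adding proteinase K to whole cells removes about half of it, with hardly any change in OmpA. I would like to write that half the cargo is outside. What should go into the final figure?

The figure most needs a soluble periplasmic marker, because your result could arise with no display at all. An envelope stressed by the fusion can admit enough protease to remove about half of such a marker while largely sparing OmpA. Your heat and urea results establish barrel folding and insertion, but leave the cargo's location open.

1. Prepare replicate induced cultures and divide each into mock and digested portions. Start with 100 µg/ml proteinase K at 37 °C for 30 minutes, then add PMSF.
2. Show the fusion, OmpA and SurA from identical samples, each quantified as a fraction of its mock value.
3. Let SurA decide the wording. If it also halves, write that exposure was not demonstrated. If it holds, or falls clearly less than the fusion, exposure is supported.
4. Add immunofluorescence without permeabilization, including known surface and periplasmic controls. A negative result alone might mean a hidden tag.
5. Look for elongated cells by phase contrast, as normal growth can mask stress.

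Until then, describe exposure as undetermined.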